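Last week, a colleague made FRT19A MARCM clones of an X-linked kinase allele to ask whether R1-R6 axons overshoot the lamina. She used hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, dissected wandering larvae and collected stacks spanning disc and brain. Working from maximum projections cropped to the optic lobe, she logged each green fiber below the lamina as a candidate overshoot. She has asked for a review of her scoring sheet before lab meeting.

Treating all green fibers as clonal is customary, but it overlooks Bolwig's nerve, which is expected to carry GFP even with Tub-Gal80 present. This larval optic nerve normally continues beyond the lamina, so her sheet probably includes one false candidate per lobe.

She should reopen the uncropped stacks, set aside the bundle that traverses disc and stalk without originating in disc cells, and rescore only fibers leading back to green disc cell bodies. Evidence for this labeling is slim, so she should check that unshocked, full-genotype siblings show that bundle alone.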